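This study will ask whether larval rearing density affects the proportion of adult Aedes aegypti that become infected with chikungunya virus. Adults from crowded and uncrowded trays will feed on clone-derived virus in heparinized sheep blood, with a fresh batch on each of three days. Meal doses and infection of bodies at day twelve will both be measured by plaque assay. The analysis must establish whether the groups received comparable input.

Bloodmeal titers will be used directly as the measure of input. This virus and blood combination does need an extra check when meals are sequenced for diversity, because a batch can yield excess low-frequency G>U calls that inflate variant counts and nucleotide diversity. Such work calls for comparing all twelve substitution types across meals and co-sequenced mosquitoes. Here, both dose and outcome come from plaques, and no variant call enters either measurement.

The analysis will proceed as follows.

1. Aliquots taken from each meal before and after feeding will be titrated in replicate. Counts will come from wells with distinct plaques within the laboratory's countable range.

2. Titer in plaque-forming units per milliliter will be calculated as the mean plaque count divided by the product of the dilution, expressed as a fraction, and the volume plated in milliliters.

3. Titers will be converted to base-ten logarithms and compared between groups and days, against a tolerance fixed before feeding. The paired aliquots will show whether the dose declined while mosquitoes fed.

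4. Both rearing groups will feed from the same batch on each day, so that differences between batches cannot masquerade as an effect of crowding. Only fully engorged females will be retained.

5. A body will be scored as infected if it yields plaques and the assay controls are valid. The proportion infected will be reported for each group and day with a binomial confidence interval, together with deaths before sampling.

6. Infection will be modeled by logistic regression on rearing density and feeding day, allowing for clustering by tray. The day term will absorb differences in dose between batches.

Groups whose meal titers fall within the preset tolerance will be accepted as dose-matched, and their infection rates will be compared on that basis.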